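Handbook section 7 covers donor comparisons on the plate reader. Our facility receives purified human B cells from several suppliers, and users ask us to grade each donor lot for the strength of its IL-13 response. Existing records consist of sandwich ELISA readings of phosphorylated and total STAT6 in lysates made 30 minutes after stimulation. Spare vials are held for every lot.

1. Assign grades from next-day CD23 induction. A shortened IL-13Rα1 isoform, more abundant in some donors, permits phosphorylation yet dampens later responses. An ELISA can therefore overgrade a lot just as phospho-flow can, even after normalization to total STAT6.
2. Plate each lot in medium alone and in 20 ng/mL IL-13 for 24 hours. The control must be cultured too, because starting CD23 is variable and soon declines.
3. Stain for viability, CD19 and CD23, and read on a cytometer, so that only living B cells count.
4. Calculate the grade as percent CD23-positive with IL-13 minus percent CD23-positive in medium. This removes each lot's background.
5. If almost every cell is positive, reduce the dose or use background-subtracted median CD23 fluorescence, because a ceiling hides differences.
6. File the ELISA value as a secondary result. Strong phosphorylation without induction points downstream, while two weak results may mean damaged cells.
7. Confirm the highest and lowest grades with spare vials, since this approach rests on limited donor data.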